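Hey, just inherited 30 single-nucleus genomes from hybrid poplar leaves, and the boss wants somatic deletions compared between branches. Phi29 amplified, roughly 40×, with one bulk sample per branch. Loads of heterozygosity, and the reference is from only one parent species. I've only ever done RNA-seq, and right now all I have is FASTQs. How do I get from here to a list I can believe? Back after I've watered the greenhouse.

Call deletions jointly, then trust those confined to one haplotype, since phi29 artifacts will outnumber real events.

- Trim with fastp, align with BWA-MEM and mark duplicates. Drop nuclei that lose many of the bulks' heterozygous SNPs.
- Run GATK HaplotypeCaller for small deletions and DELLY for larger ones, then phase bulk SNPs with WhatsHap.
- Keep regions where both parental haplotypes map in every bulk, because poor mapping of the other parent mimics deletions.
- Require three supporting fragments linked to one SNP allele and none to the other. Allow one intact read on the deletion's allele, since misalignment makes some deletion reads look intact. Treat calls in every bulk as probably inherited, and use them to check that this allowance helps in poplar.
- Artifacts thin out as support rises, so raise each nucleus's support threshold until candidates per phaseable position at that depth level off.
- Inspect survivors in IGV, validate branch-wide calls by PCR on unamplified DNA, and correct counts for each nucleus's recovery of inherited deletions.

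Start with the bulks and two nuclei, and confirm ploidy, since some hybrid poplars are triploid.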